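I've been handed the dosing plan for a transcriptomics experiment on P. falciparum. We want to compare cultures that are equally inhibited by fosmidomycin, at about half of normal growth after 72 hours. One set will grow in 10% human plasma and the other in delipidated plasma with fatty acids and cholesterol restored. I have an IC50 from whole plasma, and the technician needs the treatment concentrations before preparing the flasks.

I should set a separate dose for each medium, starting the delipidated pilot around one third of our existing IC50. Whole plasma, even at 10%, lets drug-treated parasites scavenge a protective lipid, probably geranylgeraniol. Fatty acids and cholesterol don't replace it. A shared dose would therefore hit the delipidated flasks harder, however alike the untreated cultures look, and I could mistake deeper inhibition for a medium-specific expression response.

I'll split plasma within donors, dialyze the extracted portion, and give that medium 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Then I'll run simultaneous curves in twofold steps, reaching sixteenfold either side of each expected IC50. The technician gets the fitted values, since threefold is only a thinly supported planning figure. An extra series with 5 µM geranylgeraniol and higher drug doses will check that our line salvages prenols.

Our sample labels should say "delipidated," because "no salvage" would overclaim. Leftover lipid or red cells may still supply prenols, and substituting lipid-rich albumin would bring in geranylgeraniol as well.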